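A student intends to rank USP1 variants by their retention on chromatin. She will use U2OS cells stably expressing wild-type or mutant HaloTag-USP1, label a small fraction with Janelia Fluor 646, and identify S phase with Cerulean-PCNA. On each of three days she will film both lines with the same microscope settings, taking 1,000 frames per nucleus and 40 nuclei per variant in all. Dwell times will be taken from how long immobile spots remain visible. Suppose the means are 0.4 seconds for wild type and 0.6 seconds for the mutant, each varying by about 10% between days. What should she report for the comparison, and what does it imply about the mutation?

Let's write down what ends a track. A spot disappears when USP1 leaves chromatin, when its dye bleaches, or when we lose it from focus. To a first approximation these rates add. Taking reciprocals of the means, we get about 2.5 disappearances per second for wild type and 1.7 for the mutant, a gap of roughly 0.8 per second.

Could bleaching create that gap? It would have to be faster in the wild-type cells by that whole amount. Even if bleaching caused half of all wild-type disappearances, it would need to fall by about two thirds in the mutant. But we have the same dye on the same tag, in the same compartment and cell-cycle phase, filmed with the same settings on the same days. Nothing here suggests such a difference, and chromatin drifting out of focus should likewise affect both lines similarly.

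Now let's see what shared bleaching does. If we assume, purely for illustration, a rate of 0.5 per second, the corrected dwell times become 0.5 and about 0.86 seconds. The ratio rises from 1.5 to about 1.7. A common loss rate shortens both measurements and compresses their ratio, but it preserves the ranking, which is what she wants. The 50% difference is also well beyond the 10% variation between days.

She should report apparent mean dwell times of 0.4 seconds for wild type and 0.6 seconds for the mutant, about 1.5-fold longer, with the between-day spread and a statement that they are uncorrected for bleaching. We can conclude that the mutant is retained longer on chromatin in S phase, consistent with the mutation slowing USP1 release. An immobile reference such as HaloTag-H2B would help her estimate absolute residence times, but the ranking stands without it.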